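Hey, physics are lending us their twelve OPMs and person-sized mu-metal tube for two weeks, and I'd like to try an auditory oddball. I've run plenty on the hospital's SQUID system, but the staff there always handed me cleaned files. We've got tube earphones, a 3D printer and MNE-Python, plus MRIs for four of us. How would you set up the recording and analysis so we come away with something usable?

I'd aim for a sensor-level mismatch response, securing the M100 first.

1. Have physics teach you degaussing, field nulling and calibration. Record empty-tube noise daily, with earphones playing.
2. Print a rigid, ventilated holder with six sensors around each auditory cortex. Support the head and remove metal.
3. Measure the trigger-to-sound delay, then confirm an M100 with 200 tones.
4. Present 1000 Hz standards and 15% 1200 Hz deviants, lasting 75 ms, every 600 ms, collecting 200 deviants.
5. In MNE, drop bad channels, try first-order homogeneous field correction (HFC, which needs sensor orientations), filter at 1 to 30 Hz and reject artefacts. Compare conditions over 100 to 250 ms. Twelve channels are too few for SSS.

HFC shrinks responses but may remove proportionally more noise, so keep it if your pilot M100's signal-to-noise ratio improves. Otherwise, use one or two empty-room projectors.

Pilot in week one and record in week two. For dipole fits, use your MRI volunteers and 3D-scan the holder on each head.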